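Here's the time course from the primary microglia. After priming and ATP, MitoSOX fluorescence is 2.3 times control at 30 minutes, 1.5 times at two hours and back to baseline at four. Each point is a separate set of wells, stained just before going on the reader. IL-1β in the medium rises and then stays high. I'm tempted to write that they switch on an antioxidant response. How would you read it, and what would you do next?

I'd read this as a transient rise in mitochondrial oxidant signal, and leave the antioxidant claim out for now. After priming and ATP, my first suspicion is that fewer cells remain able to hold the dye. P2X7 activation depolarizes mitochondria and can cause pyroptosis and detachment, and because you stain afresh at each point, all three could lower the reading. The burst may also simply subside. Released IL-1β persists in the medium, so its plateau doesn't show that the cells are alive or still secreting.

I'd repeat the time course once, adding a 15 minute point and primed controls without ATP at each time, with these checks in parallel wells.

- Measure LDH release and count nuclei after the usual washes. Rising LDH or falling counts would point to death or detachment.

- Run wells with and without 5 mM glycine, from an hour before ATP through staining, washing and reading. It limits rupture while leaving gasdermin D pores active, so a restored late signal would suggest that lysis caused the decline. Confirm that it lowers LDH release in your microglia and leaves baseline fluorescence unchanged. It won't correct detachment or depolarization.

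- Measure membrane potential with about 20 nM TMRM, using FCCP as the depolarized control. Low signal in surviving cells would make the late MitoSOX readings unreliable.

- Challenge with 5 to 10 µM antimycin A at four hours. A preserved MitoSOX response suggests that the cells can still load the dye and report a rise.

- Replace the medium at each point and measure IL-1β per interval, which shows when release actually stops.

If the cells are dying, try a 15 to 30 minute ATP pulse followed by washout, and image MitoSOX with a far red dead cell stain, which still enters through pores when glycine is present. Imaging also uses fewer of your microglia and reveals whether the early peak, or any restored signal, is mitochondrial or comes from dye bound to nuclei.

If they remain alive and polarized without glycine, your idea is worth testing. Look for nuclear NRF2 and induction of Hmox1, Nqo1 and Gclm, comparing against priming alone because LPS itself induces antioxidant genes. To claim causation, you'd want NRF2 knockdown to prolong the signal.

For now, you could write, “ATP induced a transient increase in MitoSOX fluorescence that returned to baseline by four hours, while extracellular IL-1β remained elevated.”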